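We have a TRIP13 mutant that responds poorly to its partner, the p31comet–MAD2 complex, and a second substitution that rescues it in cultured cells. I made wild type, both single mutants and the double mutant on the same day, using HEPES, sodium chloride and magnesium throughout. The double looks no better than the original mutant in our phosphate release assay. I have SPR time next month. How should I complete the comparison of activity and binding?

Repurify before concluding that the second substitution does nothing biochemically. Going without nucleotide during purification can affect AAA-ATPase variants unequally, masking a rescue or creating an apparent defect. A short ATP incubation before SPR is no dependable remedy.

1. Divide the cells for all four constructs before breaking them. Keep 1 mM ADP in every buffer for one portion, including size exclusion, and omit it for the other. Hold everything else constant.
2. Log yields and use a dye assay for concentration, because ADP distorts UV readings.
3. Match final ADP across assays. A fiftyfold dilution carries over 1 mM/50, or 20 µM.
4. Obtain basal and partner-saturated specific activities, and give both alongside their ratio.
5. Run all eight samples by SPR with equal ATP in sample and running buffer, and inspect release as well as binding.
6. Repeat with fresh preparations, always comparing within a purification condition.

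If rescue appears in only one condition, report both results. Support for this approach is limited, so treat the first round as a pilot, without presuming which preparation reflects the cell.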